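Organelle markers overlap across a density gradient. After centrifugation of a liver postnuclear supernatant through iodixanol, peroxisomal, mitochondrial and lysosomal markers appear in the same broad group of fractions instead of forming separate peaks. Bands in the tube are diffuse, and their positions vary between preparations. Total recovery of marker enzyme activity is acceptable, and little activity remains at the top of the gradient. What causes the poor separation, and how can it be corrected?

The likeliest cause is a poorly formed or disturbed gradient, since diffuse bands that move between preparations suggest an inconsistent density profile. Good recovery and little activity at the top argue against extensive organelle rupture.

Run a blank gradient alongside the sample and measure the refractive index of each fraction. If the profile is irregular or varies between runs, use a gradient maker or let steps diffuse for a fixed time. Accelerate slowly, decelerate without the brake, and collect by upward displacement with a dense solution.

If the profile is reproducible, suspect overloading or aggregation. Load a quarter as much and see whether the peaks sharpen. A light mitochondrial fraction works better than whole postnuclear supernatant: clear at 3,000 g for 10 minutes, then pellet at about 17,000 g for 15 minutes. Resuspend gently in 0.25 M sucrose, 1 mM EDTA and 10 mM MOPS, pH 7.4, avoiding salts and divalent cations, which promote clumping.

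Finally, check the range and run time. An isosmotic 10 to 30% gradient over a dense cushion, spun at about 50,000 to 100,000 g for 1.5 to 2 hours, is a reasonable start. Plot markers against density rather than fraction number.

Peroxisomes should band densest. Mitochondria and lysosomes naturally overlap somewhat, so if both must be pure, use a shallower gradient or a subsequent Percoll step.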